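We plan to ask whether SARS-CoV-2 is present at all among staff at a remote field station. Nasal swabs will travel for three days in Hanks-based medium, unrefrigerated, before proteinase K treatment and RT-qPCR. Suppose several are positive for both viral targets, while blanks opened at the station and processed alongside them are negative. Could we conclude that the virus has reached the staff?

Contamination is the first objection people will raise, but your clean blanks would argue strongly against it.

The long, unpreserved journey does catch my eye, because biological material goes on deteriorating after collection. Cattle neutrophils, for example, start dying within hours in refrigerated blood. In swabs, nasal RNases probably break down viral RNA when given time, which is the reason for putting proteinase K in collection tubes beforehand when amounts or negatives matter.

To mislead you, though, that loss would have to bear on your conclusion. It can weaken or erase a signal, but it cannot create two viral targets in an uninfected person's swab. Your claim rests entirely on RNA that survived.

So yes, you could. Keep your medium, add the enzyme on receipt as planned, and report the positives as evidence that the virus is present.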